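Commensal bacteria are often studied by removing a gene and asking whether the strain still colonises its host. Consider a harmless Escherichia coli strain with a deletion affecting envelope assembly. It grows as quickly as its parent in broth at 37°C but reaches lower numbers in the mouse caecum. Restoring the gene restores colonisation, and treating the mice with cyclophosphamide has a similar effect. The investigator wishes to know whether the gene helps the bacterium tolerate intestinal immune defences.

An immune interpretation assumes that 37°C represents the mouse and that the drug changes only immunity. Neither assumption is safe. Core temperature climbs from about 36.5°C during rest to nearly 38°C during nocturnal activity, and a single degree can disable a sensitive mutant. Cyclophosphamide can cool the animal by about that much, potentially returning the mutant to conditions it tolerates.

The investigation therefore begins with a temperature profile. Parent, mutant and restored strains are grown in broth and as dilution spots at 36, 37, 38 and 39°C, and at their customary temperature if different. A calibrated probe in filled inner and outer wells should read within 0.2°C of the target. Relative growth is the mutant's rate divided by the parent's, estimated from at least three independent runs. Any fall is mapped in half-degree increments and should disappear when the gene is restored.

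This profile is then compared with core temperatures from drug and vehicle groups, taken in light and darkness before and during the experiment. Confounding is plausible when relative growth is poorer at the untreated animals' temperatures. It is unlikely when relative growth and viability are flat across the whole range.

The colonisation deficit within a treatment equals the parent's mean log10 count minus the mutant's. Either mechanism can reduce it, so a statistical interaction cannot identify the cause. That requires warming treated mice until their cores match controls, or using a targeted immune depletion shown to be effective and thermally neutral. Rescue that warming reverses favours cooling, whereas rescue at equal temperatures favours immunity or some other drug effect. In the caecum, those other effects include mucosal injury and altered microbiota.

Rescue through cooling has been inferred from sparse fungal lung evidence. Its relevance to a gut bacterium must be established by these measurements.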